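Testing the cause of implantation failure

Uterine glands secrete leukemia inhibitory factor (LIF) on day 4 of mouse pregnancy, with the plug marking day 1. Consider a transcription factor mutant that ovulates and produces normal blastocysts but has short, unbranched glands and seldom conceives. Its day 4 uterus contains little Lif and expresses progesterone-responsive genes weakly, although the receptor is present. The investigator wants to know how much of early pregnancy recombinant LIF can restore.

LIF triggers attachment only after progesterone has prepared the uterus. A weakly responding uterus may reach that state late, so copying the natural day 4 pulse can give a false negative. The injection should follow the mutant's own state of readiness.

First, locate that state. Measure the progesterone targets Ihh, Hdc and Fst and the estrogen target Ltf in mutants on days 4 and 5, using day 4 controls as the reference. Progesterone targets rising and Ltf falling toward control values indicate a shifted window. Normal serum hormones or proliferation cannot exclude one. If the targets never recover, postponement is unlikely to help. The one-day lag is known from a single line and should be measured in each new one.

Second, inject at the closest match. For a one-day lag, give 50 µg LIF intraperitoneally at 09:00 on day 5, then give blue dye and collect on day 6. Confirm attachment by COX2 staining around embryos. Collect vehicle-treated mutants on the same day, because some implant without help. If protein permits, a group injected on day 4 tests the shift directly.

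Third, examine decidualization at equal times after attachment, such as day 7 in rescued mutants and day 6 in controls. Normal site counts can conceal low Bmp2 and Wnt4 and vessels entering the normally avascular primary decidual zone.

Finally, ask whether longer priming repairs any such defect by inducing diapause in both genotypes. Remove the ovaries on the morning of day 4, and give 2 mg progesterone subcutaneously each day from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously together with 50 µg LIF. Assess attachment on day 10 and decidualization on days 11 and 13. Recovery points to insufficient priming as the cause, but does not show that a gland-deficient uterus can carry a pregnancy to term.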